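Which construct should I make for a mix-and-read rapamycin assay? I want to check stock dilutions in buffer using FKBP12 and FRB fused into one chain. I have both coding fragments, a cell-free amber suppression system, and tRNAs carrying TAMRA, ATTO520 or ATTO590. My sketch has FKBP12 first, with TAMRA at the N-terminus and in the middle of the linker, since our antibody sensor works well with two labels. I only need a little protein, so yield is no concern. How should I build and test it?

Your sketch could give a weak signal and persuade you that this pair makes a poor sensor, when the layout is at fault. The signal comes from binding relieving tryptophan quenching of the dye. A linker dye can lower the response, possibly because the dyes quench each other with or without rapamycin. That matters even when yield does not.

1. Put FRB first. It has four tryptophans to FKBP12's one, and quenching needs close contact. Check their accessibility in a structure.
2. Use just one amber codon, in a short N-terminal tag. Follow it with about eight flexible residues, FRB, about fifteen flexible residues, and FKBP12. Purify through a C-terminal tag to remove truncated chains.
3. Start with ATTO520, which may benefit from being compact and less hydrophobic. Compare other dyes and the reverse order if resources allow.
4. Dilute the sensor to 0.5 nM in PBS with 0.05% Tween 20 and 1% BSA at 25 °C. Read it without ligand (F0) and about two minutes after adding 1 µM rapamycin (Fsat). Include a solvent control.
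5. Read the same sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling on brightening, and (Fsat − F0)/(Fden − F0) gives the fraction of quenching released.
6. If the ceiling is near one, change the dye or its position. If it is high but little is released, work on release instead of adding quenchers.
7. Titrate rapamycin and fit a four-parameter logistic curve to confirm saturation.

Expect roughly one and a half times the starting brightness at best, with a midpoint in the low nanomolar range. Never report the ceiling as the response. The mechanisms are inferred, and the evidence covers few layouts in buffer, so a second dye at another position might behave differently.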